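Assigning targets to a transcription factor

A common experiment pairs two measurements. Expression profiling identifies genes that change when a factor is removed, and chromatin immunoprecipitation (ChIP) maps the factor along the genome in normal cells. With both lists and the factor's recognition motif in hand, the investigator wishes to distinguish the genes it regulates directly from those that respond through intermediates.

Search every responsive promoter for the motif, whether or not it has a peak, and retain genes with proximal matches as candidate direct targets. Requiring a peak undercounts targets because occupied sites can escape ChIP. Misses cluster near transcription starts for one yeast factor and in closed chromatin for some mammalian factors. Few factors have been examined, so check recovery of known targets. A second good dataset may fill many gaps, yet a site negative in both can still be bound. Candidates stand until tested without crosslinking or antibodies, as in UV damage footprinting.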